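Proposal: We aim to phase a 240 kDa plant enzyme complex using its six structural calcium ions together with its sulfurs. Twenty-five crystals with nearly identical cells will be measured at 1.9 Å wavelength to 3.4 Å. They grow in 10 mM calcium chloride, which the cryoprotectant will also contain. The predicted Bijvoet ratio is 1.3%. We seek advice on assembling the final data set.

Review: One might fear losing the calcium during cooling, but the cryoprotectant keeps it supplied. My concern is with any comparison this fine that spans many separately calibrated samples. Small calibration faults need not cancel, and they can outweigh the difference being measured. Calcium lifts this signal only to 1.3%, so a standard merge might erase it and make suitable crystals seem useless.

For sulfur alone, the choice of merging software can settle whether sites are found, probably by way of residual scaling error. I suspect the same here. Before pruning crystals or collecting extra ones, the authors should combine all 25, consistently indexed and with Friedel mates separate, under the local scaling and anomalous weighting of phenix.scale_and_merge. They should run an AIMLESS merge alongside it, compare half-set anomalous correlations, and look for a distinct cluster of SHELXD solutions. If neither succeeds, they should add low-dose sweeps, with multiplicity of 250–400 as a provisional goal.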